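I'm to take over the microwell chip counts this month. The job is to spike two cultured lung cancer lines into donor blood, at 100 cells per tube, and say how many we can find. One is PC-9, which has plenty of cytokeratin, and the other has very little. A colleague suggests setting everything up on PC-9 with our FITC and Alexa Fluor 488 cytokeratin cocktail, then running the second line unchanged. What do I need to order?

PC-9 will look fine with that cocktail, which tells me little about the other line. Directly labelled like this, it misses about nine of every ten low-cytokeratin lung cells in blood on these chips. I'd be looking at ten cells and blaming my pipetting.

Indirect staining brings that up to about half to three-quarters, so I need unlabelled CK3-6H5, AE1 and AE3, and a subclass-specific Alexa Fluor 488 anti-mouse IgG1. After fixing and permeabilising, I'll give the primaries 30 minutes at 5 µg/mL and the secondary 20 minutes at 10 µg/mL, with Fc block in both and three washes after each. DAPI and CD45-PE go in with the secondary. My CD45 antibody mustn't be mouse IgG1, or leukocytes will pick up green. Clone 5B1 is IgG2a, so that will do.

Could I just use a brighter conjugate? Dim signal is the likely culprit, but that shortcut is unproven and I have a working alternative. I'll order the indirect reagents, set thresholds on unspiked and no-primary controls, and judge the assay by the weak line.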